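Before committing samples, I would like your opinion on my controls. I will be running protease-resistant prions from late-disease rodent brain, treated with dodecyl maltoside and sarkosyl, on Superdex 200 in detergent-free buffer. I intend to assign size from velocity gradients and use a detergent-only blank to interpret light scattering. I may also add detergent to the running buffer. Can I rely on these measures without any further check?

Yes, rely on gradients to bound the size of most of your prion protein (PrP). And yes, rely on the blank to identify scattering that you must not attribute to protein. Some prions prepared this way elute near albumin although they are large multimers, and micelles scatter strongly at that position. Adding detergent to the eluent, however, does not make the column a valid sizing tool. Outcomes also vary from lab to lab, so establish whether your preparation shows the mismatch.

1. Run both the injected material and the eluted peak on 4–48% iodixanol, at 200,000 × g for 1 h at 4 °C. Include standards spanning 15–665 kDa, and adjust sample density to that of the gradient's top. This step matters most. Its bound depends on shape and density, and it cannot exclude a minor population of small particles.

2. Make the blank with exactly the sample's detergent concentrations, and set aside every scattering peak it reproduces.

3. Check your preparation with a 30 min spin at 25,000 × g, using 300 μL each of load still in detergent, late peak and buffer-matched thyroglobulin. Measure the top half, bottom half and pellet. Reject the column's size if thyroglobulin stays up and both samples have more PrP in the pellet than in the top half. Otherwise, leave size undetermined pending the gradients.

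4. Use the run with detergent to demonstrate retention. Solubilization buffer, such as 45 mM dodecyl maltoside with 80 mM sarkosyl, sends most PrP toward the void in at least one strain. Treat 300 kDa ultrafiltration and resin pull-downs with and without detergent as secondary evidence.

Expect mostly large particles from this tissue, from hundreds of kilodaltons to megadaltons. Small oligomers can prevail after in vitro amplification or, more controversially, early in infection. Go ahead with your design, and report the gradient bounds as your size result.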